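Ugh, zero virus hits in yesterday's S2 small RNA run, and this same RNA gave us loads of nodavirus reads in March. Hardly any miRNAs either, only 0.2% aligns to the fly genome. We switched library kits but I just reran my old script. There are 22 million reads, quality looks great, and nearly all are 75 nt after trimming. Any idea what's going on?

Your old script is almost certainly trimming the wrong adapter for the new kit. Trimmed miRNAs and siRNAs should be about 21 to 23 nt, so your 75 nt reads still carry adapter and fail to align to either fly or virus. The data are probably fine.

To confirm, search the raw FASTQ for an abundant miRNA such as bantam, using T in place of U, and look at what flanks it.

- If a constant sequence follows it, check that against the new kit's manual and give it to cutadapt. Keep inserts of 18 to 35 nt and discard untrimmed reads.
- If there are extra bases or a poly(A) tail, follow the kit's trimming recipe. Some NEXTflex versions add four random bases at each end, while SMARTer adds three leading bases and a tail.
- If bantam and other common miRNAs are barely there, check the library trace and identify the commonest reads. Adapter dimers or long inserts would call for another size selection or a new prep.

Test on a million reads first. You should see a 21 to 23 nt peak and recover mostly 21 nt nodavirus reads. A big spike at 30 nt is probably Drosophila 2S rRNA, which you can filter out now and block with an oligo next time.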